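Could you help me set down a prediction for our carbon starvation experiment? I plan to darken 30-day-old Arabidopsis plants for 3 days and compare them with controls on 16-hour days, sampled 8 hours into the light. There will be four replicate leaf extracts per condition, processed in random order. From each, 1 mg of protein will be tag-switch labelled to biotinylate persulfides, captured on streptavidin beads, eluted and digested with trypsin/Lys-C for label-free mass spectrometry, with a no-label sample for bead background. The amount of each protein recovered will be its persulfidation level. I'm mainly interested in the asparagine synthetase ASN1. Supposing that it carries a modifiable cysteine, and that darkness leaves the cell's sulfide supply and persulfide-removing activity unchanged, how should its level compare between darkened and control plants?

Tag-switch capture recovers the persulfidated molecules of a protein, so the signal depends on both how much of that protein is present and what fraction is modified. Loading 1 mg equalises total protein, but leaves differences in individual proteins intact.

That matters greatly for ASN1, also called DIN6 (dark-inducible 6). Sugar represses it, so leaves eight hours into the light express very little, whereas prolonged darkness induces it strongly to store nitrogen released by protein breakdown as asparagine.

I would therefore predict a much higher recovered level in darkened plants, plausibly severalfold or more, even though your assumptions imply about the same modified fraction. ASN1 might be undetectable in the controls. The no-label sample corrects for bead binding and will not remove this effect.

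Keep an aliquot of each extract before capture, quantify ASN1 in it, and compare captured-to-input ratios. I would expect those to be roughly unchanged. If control ASN1 is too scarce to measure, try targeted mass spectrometry, since without that measurement you cannot claim a change in fractional persulfidation.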